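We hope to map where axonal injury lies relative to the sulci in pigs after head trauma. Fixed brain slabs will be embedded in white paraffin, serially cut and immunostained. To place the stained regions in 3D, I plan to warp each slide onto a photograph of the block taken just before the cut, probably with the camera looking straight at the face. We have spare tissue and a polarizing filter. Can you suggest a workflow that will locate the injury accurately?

Change the camera position before you cut. Face-on photographs of pig brain in white paraffin lose detail and edge definition, and your warping depends on those edges.

Put camera and light on opposite sides, each 57° from the surface normal, and set the filter to pass the s-polarized reflection. Then raise just the light a few degrees and aim it down at the block. This gives usable images of pig brain. The offset matters in human neocortex, where exact Brewster alignment yields weak contrast and marked vertical stripes, and a small rise improves contrast and flips gray and white matter brightness. Use your spare tissue to see which is brighter in your preparation, identifying each by anatomy.

On that same face, watch a sloping tissue edge as you adjust. Excess height can reveal buried tissue and give you false outlines, so tolerate some striping.

Fix the light at the lowest raised position that shows clear anatomy. Correct the photographs for perspective, stack them, and warp each slide to its own face before mapping the injury.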